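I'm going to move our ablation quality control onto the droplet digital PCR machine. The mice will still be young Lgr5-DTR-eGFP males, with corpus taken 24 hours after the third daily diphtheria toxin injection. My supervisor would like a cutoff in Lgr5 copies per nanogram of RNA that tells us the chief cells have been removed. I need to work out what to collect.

Before picking a cutoff, I need to know whether one exists. Under these conditions, corpus Lgr5 mRNA can stay at control levels after the chief cells have gone. Droplets will count that same RNA, including what the remaining gland and isthmus cells make, so better precision won't turn it into a cell count.

That means I need a fixed strip of greater curvature alongside every RNA sample. I'll stain paraffin sections for gastric intrinsic factor (GIF), mask the identities and tally positive cells in well-oriented glands. Dividing a mouse's tally per gland by the PBS mean gives the fraction remaining, and one minus that gives depletion. I'll also want H&E to see that the cells are absent.

Other groups' experience with the transcript is inconsistent, so our own mice have to decide its role. I'll pair droplet readings with histology for a minimum of three treated and three PBS animals. Should copies fall with the cells, PCR can serve as a second readout. Should they hold, I'll drop the copy cutoff. In both cases, I'll pass or fail mice on their GIF counts.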